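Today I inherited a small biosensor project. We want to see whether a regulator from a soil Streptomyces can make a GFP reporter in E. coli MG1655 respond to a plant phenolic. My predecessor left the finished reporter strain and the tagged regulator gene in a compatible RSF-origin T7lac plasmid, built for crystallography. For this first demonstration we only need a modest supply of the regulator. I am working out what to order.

Cloning primers can wait. Although MG1655 lacks T7 polymerase, a high-copy T7lac plasmid can still give useful expression that rises with IPTG, so rebuilding it could waste a week. I will transform it as it is, grow cells at 0, 3, 5, 10, 15, 100 and 1000 µM, and harvest at OD600 0.6. An immunoblot normalized to total protein will set my working dose. Empty vector at that dose is my negative control, because uninduced cells may contain regulator. Precedent is slim, so I will subclone if the band is missing or stays flat.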